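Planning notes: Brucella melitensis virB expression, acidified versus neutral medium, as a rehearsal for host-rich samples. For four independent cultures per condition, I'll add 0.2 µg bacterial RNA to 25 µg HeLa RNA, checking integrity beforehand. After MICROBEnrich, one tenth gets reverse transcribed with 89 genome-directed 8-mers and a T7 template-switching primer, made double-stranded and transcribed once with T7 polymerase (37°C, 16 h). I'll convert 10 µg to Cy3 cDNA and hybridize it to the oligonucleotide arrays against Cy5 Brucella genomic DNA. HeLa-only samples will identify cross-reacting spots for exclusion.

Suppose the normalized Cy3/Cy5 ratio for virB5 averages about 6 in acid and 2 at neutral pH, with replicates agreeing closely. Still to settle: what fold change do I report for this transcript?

Report virB5 as about threefold higher in acid than at neutral pH (6/2 = 3, or a log2 change of about 1.6). The Cy5 genomic DNA is a common reference, so it cancels when the two ratios are divided.

Could uneven enrichment or amplification distort that figure? Some transcripts will certainly be recovered, primed or copied better than others. However, this comparison is of virB5 with itself, with the same sequence, primers, probe and HeLa background in both conditions. If it were recovered at half the typical efficiency, both ratios would be halved and their quotient would still be three. To change the answer, its efficiency would have to differ between acid and neutral samples, and with intact RNA, equal inputs and one round of roughly linear T7 amplification, there is little reason to expect that. Such bias matters for ranking different genes by abundance, which I am not doing.

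I will calculate the difference in mean log2 ratios from the four cultures per condition and report the approximately threefold induction with its 95% confidence interval.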